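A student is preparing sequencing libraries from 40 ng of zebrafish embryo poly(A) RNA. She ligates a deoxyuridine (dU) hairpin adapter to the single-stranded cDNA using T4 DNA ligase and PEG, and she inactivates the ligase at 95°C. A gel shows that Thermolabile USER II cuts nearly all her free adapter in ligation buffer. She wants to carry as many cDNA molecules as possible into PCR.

**Does her gel justify adding the enzyme to the ligation?**

No. Free adapter is a misleading control. In the heated reaction, only about a tenth of ligated product opens, and closed hairpins amplify poorly.

**What should she do, given her small sample?**

She should column-purify first, elute in 16 µL water, add 2 µL each of 10× CutSmart and USER II (1 U/µL), and incubate at 37°C for 15 minutes. Losing roughly a tenth buys mostly complete cleavage.

**Where should the dU sit?**

It belongs in the paired stem, which is cleaved better than the loop.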